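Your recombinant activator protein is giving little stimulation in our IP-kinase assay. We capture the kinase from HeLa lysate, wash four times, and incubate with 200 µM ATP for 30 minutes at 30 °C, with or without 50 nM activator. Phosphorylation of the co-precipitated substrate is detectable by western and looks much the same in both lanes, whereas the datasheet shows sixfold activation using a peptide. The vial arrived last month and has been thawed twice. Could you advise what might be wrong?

My best bet is that the reaction has finished in both lanes. A co-precipitated substrate is scarce and already bound to the kinase, so even basal activity can phosphorylate it all in 30 minutes. The datasheet's peptide would normally be in excess, allowing a faster kinase to keep making more product.

I would run 0, 0.5, 1, 2, 5 and 30 minutes at 20 °C, with and without activator, plus a 30 minute control without ATP. Preincubate with activator for 10 minutes, start with Mg-ATP and stop directly in SDS sample buffer. Normalize to total substrate on an unsaturated exposure.

The possibilities, likeliest first, are:

1. The substrate is used up. The signal will rise quickly to the same plateau in both series, so compare them while it is still climbing. If that is too fast, work on ice or reduce ATP to 10 to 20 µM.

2. The substrate was already phosphorylated in the cells. The band will be just as strong without ATP. Treat the beads with lambda phosphatase, wash, and add phosphatase inhibitors before assaying. This can also remove activating phosphates from the kinase, in which case add fresh recombinant substrate to untreated beads instead.

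3. The kinase is already activated. Both series will rise at the same rate, perhaps because endogenous activator co-precipitates. Blot the beads for it, and try unstimulated cells or 300 to 500 mM NaCl washes, checking that the substrate stays bound.

4. The activator is not binding or has lost activity. This also gives matching rates, although two thawings alone are unlikely to abolish activity. Titrate from 10 to 500 nM, and try a capture antibody against another epitope in case yours blocks binding. Store the remainder in single-use aliquots.

5. Washing has stripped ADP from the kinase. This matters only if the activator speeds ADP release, a step that an empty kinase skips on its first turnover. If both series stay fast, preincubate the washed beads with 10 µM ADP and 10 mM MgCl2, then repeat with 100 µM ATP without washing again. A slower basal reaction that now responds to activator would support this.

If the result is still unclear, assay your beads with excess peptide under the datasheet conditions, ideally alongside purified kinase. If the purified kinase also fails to respond, send us the lot number and data so we can investigate the vial.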